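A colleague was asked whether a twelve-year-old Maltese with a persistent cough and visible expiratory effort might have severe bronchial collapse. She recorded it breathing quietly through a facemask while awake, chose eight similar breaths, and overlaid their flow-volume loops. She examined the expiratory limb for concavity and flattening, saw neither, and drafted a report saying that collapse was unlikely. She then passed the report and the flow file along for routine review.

The loops do not justify that conclusion. With severe collapse, most air can leave early, followed by a lengthy phase of very low flow. A loop allots space according to volume, so that phase nearly vanishes and the outline may look ordinary.

She should redraw her eight breaths against time, confirm the baseline, and follow each expiration through to sustained inspiration. The first measurement is the share of expiratory time left after flow declines through 25% of peak. Healthy dogs generally spend very little time there, whereas severe cases may spend about three quarters. The second is 100 times the area under the curve of remaining volume against time, divided by the product of tidal volume and expiratory time.

A median share over 0.14, or a median area no greater than 31%, warrants suspicion if the pattern recurs and is not a leak or resting pause. These limits are preliminary, and bronchoscopy is needed for confirmation. Even if both values are normal, her report should say that collapse remains possible.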